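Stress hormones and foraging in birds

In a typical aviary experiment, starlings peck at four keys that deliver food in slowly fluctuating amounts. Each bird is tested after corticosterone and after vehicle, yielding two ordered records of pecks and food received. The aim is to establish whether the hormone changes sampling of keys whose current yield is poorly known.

Recently pecked keys are also the best known, so persistent repetition mimics caution. A one-peck bonus removes only part of it, potentially obscuring hormonal effects on exploration.

Represent the whole session's history as H = Σ α(1 − α)^(k−1)c_k, where c_k indicates pecking that key k trials ago. Apply a softmax to β(μ + φU + ρH), where μ is Kalman-filtered yield and U counts different keys pecked since. Estimate hierarchical hormone effects on β, exploration φ, repetition strength ρ and logit α.

The count's advantage is tentative. Cross-validate it against Kalman uncertainty, and the trace against α = 1.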